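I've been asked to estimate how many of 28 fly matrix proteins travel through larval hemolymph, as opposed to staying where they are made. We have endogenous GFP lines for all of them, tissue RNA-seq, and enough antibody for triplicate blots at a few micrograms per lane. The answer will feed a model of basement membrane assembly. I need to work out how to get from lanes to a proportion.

One of my two categories would be defined entirely by seeing nothing. A category like that collects every failure of the measurement along with its real members, so it swells. For me, "stays local" would absorb any travelling protein that the blot misses, and the model would lean too heavily on local deposition.

That could be a large error. Anti-GFP blots of hemolymph can miss half or more of the proteins that really circulate. The reasons are probably mixed, including tags that upset folding, tags trimmed away and faint bands under background.

Could the RNA-seq rescue me, if I trusted blanks only from strongly expressed genes? I can't assume so. What little evidence exists doesn't show transcript level predicting detection.

So I need proteins already known to circulate, tagged like mine. Five is the minimum, and I'll try for ten, including large, scarce and cleaved ones. They will get the same bleeding, loading and exposure. A positive must repeat at the fusion's size, be absent from untagged larvae and exceed leakage from an intracellular GFP line. Known proteins that fail stay in the count.

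If half the panel appeared, about fourteen bands would be compatible with all 28 travelling. I'll give the modellers my detection rate beside the panel's rate and its Wilson interval, with the blanks marked inconclusive.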